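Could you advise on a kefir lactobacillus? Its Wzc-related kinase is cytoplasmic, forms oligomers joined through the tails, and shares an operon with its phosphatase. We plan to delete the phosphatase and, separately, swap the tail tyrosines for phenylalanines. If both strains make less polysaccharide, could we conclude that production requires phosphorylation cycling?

One of your edits falls on a structural joint, where removing one function can take another with it. Edits can have side effects by other routes too: swapping a cysteine in the enzyme AMPK, when it is made in E. coli, unexpectedly removes a phosphate elsewhere, possibly by preventing oxidation, so poor drug responses get misread.

Your tyrosine hydroxyls probably help join subunits. If so, phenylalanine could separate them as phosphate does. Both strains would then represent the phosphorylated state, and simple inhibition would pass for cycling.

So you couldn't conclude that yet. Keep the tail, change the Walker A lysine to alanine, and test this with and without the phosphatase deletion, blotting for kinase and phosphotyrosine. If both new strains make more polymer than the parent, phosphorylation inhibits production. If both make less, cycling remains possible, but so do protein loss and impaired nucleotide binding.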